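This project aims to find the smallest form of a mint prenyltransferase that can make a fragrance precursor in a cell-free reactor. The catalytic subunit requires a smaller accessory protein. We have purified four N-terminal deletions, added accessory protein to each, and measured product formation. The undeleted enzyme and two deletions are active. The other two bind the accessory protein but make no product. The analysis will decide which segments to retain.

No segment will be called essential until every construct has also been co-expressed with the accessory protein. A deletion may need that protein's protection against aggregation during synthesis, which neither binding nor successful full-length mixing rules out.

We will assay gel-filtered complexes with saturating accessory protein and divide each rate per enzyme by that of full length prepared identically. Activity only after co-expression will mark a segment as unnecessary for catalysis. Inactivity by both routes will suggest a requirement, provided an unaggregated complex formed. Precedent is slim, so rescue will be tested for each deletion.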